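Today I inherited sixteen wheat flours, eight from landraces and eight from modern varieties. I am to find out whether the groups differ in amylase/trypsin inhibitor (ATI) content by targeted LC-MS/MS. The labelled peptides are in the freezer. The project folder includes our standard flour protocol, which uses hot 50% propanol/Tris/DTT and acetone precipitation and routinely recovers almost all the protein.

My instinct is that dissolving more protein releases more ATI, but that probably points the wrong way. ATIs are a small, salt-soluble fraction whose losses barely affect bulk yield. I should expect our protocol to give lower totals than ammonium bicarbonate, chiefly through 0.19, 0.53 and WASI. I cannot count on extra CM proteins to balance that. If the groups differ in composition, those losses could distort my comparison.

I will therefore weigh out 50 mg and extract twice at room temperature, allowing 30 minutes and 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8) each time. The pooled, vacuum-dried extract goes into equal parts Tris (pH 8.5) and 1-propanol with the labelled peptides. Then I will reduce, alkylate, dry and trypsinise overnight.

Experience elsewhere is inconsistent, so I will first run two flours from each group through both protocols in triplicate and inspect every ATI. Solubilisation, precipitation or digestion could each cause a gap. Assaying the acetone supernatant and re-extracting the residue should help me locate it.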